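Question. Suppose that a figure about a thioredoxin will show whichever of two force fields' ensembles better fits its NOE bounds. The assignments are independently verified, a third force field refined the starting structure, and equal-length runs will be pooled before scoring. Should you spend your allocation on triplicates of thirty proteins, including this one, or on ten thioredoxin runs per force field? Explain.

Model answer. One might fear that a candidate will be favoured for having refined the structure, but neither did.

More relevant is that the second design repeats within a single case. Such repeats conceal errors that they all share, much as genetic clustering runs with the same ceiling on cluster number can all miss a small population. In force-field benchmarks, replicates of one protein omit the large variation between proteins, so a general ranking needs dozens of proteins, several metrics and a mixed-effects model.

That omission misleads only when the conclusion extends to other proteins or properties. This figure concerns one protein's restraints. The order might well reverse on the other twenty-nine without changing which ensemble fits thioredoxin.

Choose the ten runs. Pool them, calculate the mean violation, and confirm as usual that the order survives omitting each run. Show the closer ensemble, captioned as the better fit to these bounds.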